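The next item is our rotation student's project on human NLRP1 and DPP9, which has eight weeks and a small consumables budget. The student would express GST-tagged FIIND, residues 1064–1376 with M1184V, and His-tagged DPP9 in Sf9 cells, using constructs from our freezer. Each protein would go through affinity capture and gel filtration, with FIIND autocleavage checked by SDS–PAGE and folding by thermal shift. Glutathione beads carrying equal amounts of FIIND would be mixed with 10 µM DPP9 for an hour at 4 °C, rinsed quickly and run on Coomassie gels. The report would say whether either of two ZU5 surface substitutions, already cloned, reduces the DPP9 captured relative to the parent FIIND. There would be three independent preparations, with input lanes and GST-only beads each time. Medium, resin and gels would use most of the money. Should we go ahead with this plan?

We need enough captured DPP9 to see on Coomassie, so that is the place to start. Ten micrograms of a roughly 60 kDa GST fusion is about 160 pmol, and even 10% occupancy would retain about 1.6 µg of DPP9, a clear band. At around 100 kDa, it runs well away from the fusion and its cleavage products. Supplying 10 µM in 100 µL takes 100 µg per tube, so four conditions across three preparations need a little over a milligram, which seems realistic from modest Sf9 cultures.

Could the binding require something we have left out? The full inhibitory complex includes a second, freed UPA fragment, but our substitutions concern the ZU5 surface, which contacts DPP9 directly, and the construct contains both subdomains. M1184V favors autocleavage, and all three proteins share that background. A substitution could reduce capture by disturbing processing or folding, but the gels and thermal shifts already address that, even if GST complicates the melting curves. Any insect protein carried along at a similar size should appear in the inputs, and GST-only beads will reveal sticking.

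Saturation is the more plausible risk. If the parent binds at 100 nM, a tenfold weaker mutant would still be about 90% occupied before rinsing. We do not know the affinity, so an unchanged band could hide a modest defect. However, the report only asks whether capture falls under these conditions, and a badly disrupted interface should show, especially as weaker complexes tend to be lost during rinsing. A titration would consume scarce protein to answer a further question.

As for time, allowing three weeks for virus and three for overlapping preparations leaves two for pull-downs and writing. That is fairly tight, but the cloning is done and the spending goes to the experiment itself. We should go ahead with the plan as written.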